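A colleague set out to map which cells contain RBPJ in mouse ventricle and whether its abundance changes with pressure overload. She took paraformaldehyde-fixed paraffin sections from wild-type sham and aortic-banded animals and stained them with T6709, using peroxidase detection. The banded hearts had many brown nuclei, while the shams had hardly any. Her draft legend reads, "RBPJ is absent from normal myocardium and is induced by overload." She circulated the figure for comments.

The legend does not follow from this stain. T6709 appears to recognize RBPJ in its Notch-activated state. Resting cardiomyocytes and non-myocytes contain the protein but barely stain with this clone, so activation after overload can look like new expression. Stronger amplification cannot be trusted to recover the missing distribution.

She should rebuild the map as follows.

1. Obtain an antibody to total RBPJ, for example the Cell Signaling rabbit monoclonal D10A4. This is the change on which the conclusion rests.
2. Cut adjacent sections from each block, assigning one to D10A4 and one to T6709. The banded hearts provide the positive control for T6709.
3. Heat-retrieve at pH 9 and block with 5% BSA.
4. Leave the primaries on overnight at 4°C. Begin D10A4 at 1:300, moving toward 1:2,000 if the signal is amplified.
5. Give the secondaries one hour at room temperature. For cell identity, pilot a fluorescent version with mouse anti-α-actinin, wheat germ agglutinin and DAPI.
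6. Select conditions that give crisp nuclei and only weak cytoplasmic staining. If cardiomyocyte knockout tissue can be borrowed, choose the dilution that best distinguishes it from wild type.
7. Count positive nuclei by cell type, and report the two antibodies separately.

If total RBPJ is evident in shams and changes little with banding while T6709 rises, the figure is consistent with Notch activation in cells that already had the protein. It would not establish the molecular reason for the clone's preference, and that preference should not be assumed on a western blot.

The distinction rests on qualitative observations that not every lab has matched. Her paired sections will test whether it holds in this material, so she should examine them before rewriting the legend.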